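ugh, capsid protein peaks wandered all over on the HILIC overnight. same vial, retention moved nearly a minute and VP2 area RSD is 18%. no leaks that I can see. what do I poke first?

Poke the pump first, by overlaying last night's pressure traces. Ripple or dips alongside retention that jumps both ways suggest a bubble or sticky check valve, common with acetonitrile. Purge both channels with fresh mobile phase. If the ripple stays, take the column off and flush with isopropanol, then replace the valve if needed.

If pressure looks normal and retention crept one way, suspect evaporation or incomplete equilibration. Use fresh, properly capped solvents and allow at least ten column volumes between runs. Drift that settles after a few injections suggests conditioning, while slow cycling points to temperature, so check the oven log.

The VP2 scatter may just be a small, moving peak being integrated differently, so inspect its baselines. If all three areas vary together, check for low vial volume or air in the injector. If they fall steadily, suspect adsorption or precipitation and use a fresh aliquot in a low-binding vial.

Then run two conditioning injections and five replicates, ideally with a protein standard to save capsid. I'd want retention within about 0.1 minute. If it still wanders, try a spare column, and if that wanders too, get the pump's mixing accuracy tested.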